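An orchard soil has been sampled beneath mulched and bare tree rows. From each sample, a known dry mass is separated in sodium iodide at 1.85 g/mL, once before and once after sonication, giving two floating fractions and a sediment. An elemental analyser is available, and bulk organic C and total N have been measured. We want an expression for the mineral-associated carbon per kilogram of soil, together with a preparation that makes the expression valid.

Let M be the starting dry soil mass. The sediment contains a mass H of soil with carbon concentration c, so the quantity sought is P = cH/M.

Suppose we wash it. The soil is saturated with sodium and stays flocculated while the liquid is concentrated. Washing dilutes the salt and raises pH, which probably disperses particles and dissolves organic matter. If an amount of carbon L is poured away, we obtain (cH − L)/M. After three washes, L is typically around a tenth of total soil carbon. It varies between soils, so it need not cancel between treatments, and harder centrifugation cannot retrieve its dissolved part.

Suppose instead that we leave a mass S of salt, with carbon concentration b. The dried fraction weighs W = H + S, and the analyser reads x = (cH + bS)/W. Hence xW/M = P + bS/M. When b is zero, **P = xW/M**, however much salt remains. Multiplying x by H would give too little.

The procedure follows from this result.

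1. Analyse the NaI powder to confirm that C and N are negligible.
2. Use that liquid throughout, and calibrate sonication in it.
3. Aspirate as much as possible after the last separation, and leave the sediment unwashed.
4. Move it to a tared dish, keeping any transfer water, and dry to constant mass at about 50 °C.
5. Record W, grind everything so that x is representative, and store it in a desiccator, since NaI absorbs moisture.
6. If carbonates are present, acid-fumigate weighed subsamples in a fume hood, as iodine may be released. Express x on their mass before fumigation.
7. Agree halogen trapping with the operator, measure x and calculate P.
8. Check recovery as 100 × summed pools / bulk content, expecting roughly 90% or more for carbon.

The same algebra applies to nitrogen. Recovery above 100% suggests contamination, while NaI can leave a substantial share of N unrecovered even without washing, so interpret its distribution cautiously.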